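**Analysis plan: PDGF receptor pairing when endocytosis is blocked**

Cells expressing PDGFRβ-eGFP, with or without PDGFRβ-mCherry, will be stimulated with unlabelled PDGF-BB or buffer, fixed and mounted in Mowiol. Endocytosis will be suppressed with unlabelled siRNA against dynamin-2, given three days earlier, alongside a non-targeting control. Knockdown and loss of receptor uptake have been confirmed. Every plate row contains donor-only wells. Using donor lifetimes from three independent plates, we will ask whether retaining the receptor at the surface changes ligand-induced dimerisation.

A shortened lifetime can mislead when a treatment brings its own fluorescence into the sample. The dynamin inhibitor dynasore can do so, lingering through fixation and rinsing and adding a fast decay that resembles strong FRET, even against a treated donor reference. Such compounds call for drug blanks and an anisotropy cross-check. Here dynamin is depleted with unlabelled siRNA, so the treatment adds no fluorophore and the standard analysis applies.

1. We will segment cells and fit their decays with the same settings in all conditions, then average lifetimes within each well.
2. Efficiency will be E = 1 − τDA/τD, where τDA is the lifetime with acceptor and τD is the donor-only lifetime from the same row. This allows for baseline differences between rows.
3. For each plate and siRNA, the ligand response will be E with PDGF-BB minus E with buffer.
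4. We will report the difference in response between knockdown and control, with a confidence interval, treating plates as replicates.

A ligand-dependent increase in E will be interpreted as increased receptor association, with no further correction.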